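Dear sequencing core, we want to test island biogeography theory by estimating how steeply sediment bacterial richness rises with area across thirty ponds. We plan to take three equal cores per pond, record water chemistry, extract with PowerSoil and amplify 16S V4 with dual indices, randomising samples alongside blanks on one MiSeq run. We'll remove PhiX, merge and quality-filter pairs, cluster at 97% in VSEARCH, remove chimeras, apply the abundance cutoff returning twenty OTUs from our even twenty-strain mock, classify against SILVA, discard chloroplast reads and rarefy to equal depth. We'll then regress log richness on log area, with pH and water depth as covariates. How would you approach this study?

Following a rare sediment bacterium through this workflow, I see it lysed, amplified and represented by perhaps a handful of good reads. Extraction and primer biases might lose it, but those apply broadly across ponds. It survives merging, clustering and chimera removal, and then meets a cutoff chosen from a community in which every real member makes up roughly five percent.

In that mock, anything rare is an error or contaminant, so the threshold can rise until the most abundant artefact disappears without costing a single strain. In sediment, most real taxa sit far below a tenth of a percent, among those same artefacts. Recovering twenty OTUs therefore says nothing about whether my bacterium survives. If larger ponds are richer mainly through rare taxa, the filter removes the very difference being measured. It could even reverse it, since a more diverse community pushes more members below the threshold. Rarefying afterwards cannot restore them.

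Would relaxing the filter let errors create a slope instead? With samples randomised on one run, dual indices, blanks and equal depth, I see little reason for artefacts to track area, although they can still inflate counts. Three equal cores will not census a large pond, but they prevent effort from rising with area and give a fair measure of richness per standard sample. Depth and pH, the obvious confounders, are already included.

I would run the study with one change: replace the mock-tuned cutoff with minimal filtering, such as removing only OTUs seen once in the whole dataset, and keep the mock for monitoring errors. As a precaution, I would report how the slope moves across a few low thresholds. I am confident that the original cutoff risks distorting the slope, most likely by flattening it, though I cannot say how much.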